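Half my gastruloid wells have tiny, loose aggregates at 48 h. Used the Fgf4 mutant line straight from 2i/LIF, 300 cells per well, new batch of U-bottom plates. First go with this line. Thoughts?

With only half the wells affected, my first suspects are the new plates and uneven dispensing. Check that the plates are ultra-low attachment, and mix the suspension between dispenses. Failures along the edges suggest evaporation, while failed rows suggest pipetting.

Cells straight from 2i also often aggregate less well, so try two passages in serum/LIF, washing well before aggregation.

Next time, run wild type and mutant in both plate batches, using 300 and 600 viable cells in 40 µl, and spin briefly. If both lines fail only in the new plates, change plates. If only the mutant fails, try 25 ng/ml FGF4 with 1 µg/ml heparin. Check its stock culture too, as Fgf4-null cells can slow during long-term serum-free 2i/LIF culture. If it is lagging, add 10% FBS for maintenance and remove it at least a day before aggregation. Even well-formed mutant aggregates may elongate poorly without FGF4.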